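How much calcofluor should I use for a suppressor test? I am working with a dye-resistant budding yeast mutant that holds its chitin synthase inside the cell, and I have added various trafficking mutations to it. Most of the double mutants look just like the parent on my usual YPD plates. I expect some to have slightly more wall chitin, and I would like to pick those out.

Use about 50 µg/mL, but put it in synthetic complete agar buffered with 70 mM potassium phosphate at pH 7.0, since it precipitates otherwise. Slight restoration can be invisible on YPD at that concentration, and going to 100 µg/mL risks stopping trafficking mutants whose chitin is unchanged. Synthetic medium reportedly boosts chitin, which may explain why weak suppressors show there. Look for poorer growth than the parent that disappears on dye-free plates. Support for this is limited, so try a known weak suppressor in your background first, and verify hits with a chitin assay.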